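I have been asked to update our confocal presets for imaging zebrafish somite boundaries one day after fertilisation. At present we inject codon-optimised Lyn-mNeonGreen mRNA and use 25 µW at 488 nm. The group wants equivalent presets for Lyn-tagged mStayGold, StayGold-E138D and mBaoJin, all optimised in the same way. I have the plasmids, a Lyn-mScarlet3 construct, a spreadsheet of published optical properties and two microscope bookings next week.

I must first measure each protein's brightness in our embryos against a co-injected red reference. My spreadsheet describes purified protein and could overstate the signal roughly 1.5- to 3-fold, so shaving a little off its predictions would still leave me underexposing.

I will inject one-cell embryos with 40 pg each of green and Lyn-mScarlet3 mRNA, including an mNeonGreen group. At 24 hours, I will take three fields from about 20 embryos per group with settings locked. After subtracting laser-off backgrounds, I will average green/red within embryos and run Kruskal–Wallis and Dunn's tests. B is a candidate's mean ratio over mNeonGreen's, or 1 if they are indistinguishable. Each preset is then 25 µW/B, provided I stay below saturation.

I expect about 25 µW for mStayGold, 50 µW for E138D and something above 25 µW for mBaoJin, although those expectations rest on a single instrument.

In the second booking, I will check raw signal and compare bleaching at matched initial intensity. Endurance is what we stand to gain, and mStayGold is my likely recommendation for movies.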